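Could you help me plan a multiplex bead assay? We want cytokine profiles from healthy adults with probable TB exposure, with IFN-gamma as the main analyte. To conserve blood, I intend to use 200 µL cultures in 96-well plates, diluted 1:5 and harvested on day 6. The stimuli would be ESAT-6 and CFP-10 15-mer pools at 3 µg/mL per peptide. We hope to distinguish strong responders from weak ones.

Start with recombinant proteins at 5 µg/mL. In 1 mL cultures of 1:10 blood held for seven days, your pools generate little or no IFN-gamma in most exposed adults, although they work in overnight ELISpot. The proteins generate far more. That gap has not been established at your dilution and timing, but your culture is similar, and changing to beads cannot recover cytokine that was never released.

Results also depend on the lab, so run one trial plate under your exact conditions. Use a few known responders and unexposed donors, and give each the pools, the proteins and an irrelevant protein with the same preparation and similar endotoxin. Confirm separately that the pools work overnight.

Keep that control protein throughout the study, since endotoxin can itself induce cytokines. Resolve any signal from it or from unexposed donors, and use those donors to set your thresholds.

If you are limited to peptides, use overnight PBMC ELISpot at 3 µg/mL each. For the six-day profiles, use protein unless the trial plate shows that your pools work.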